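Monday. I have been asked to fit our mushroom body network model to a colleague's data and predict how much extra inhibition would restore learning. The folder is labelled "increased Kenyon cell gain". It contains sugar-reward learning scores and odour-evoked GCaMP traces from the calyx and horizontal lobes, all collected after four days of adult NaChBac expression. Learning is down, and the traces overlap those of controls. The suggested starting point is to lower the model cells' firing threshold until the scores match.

My prediction depends on which way firing changed, and nothing in this folder tells me. Both imaged regions are neuropil. After four days of NaChBac, Kenyon cell dendrites and axons can give ordinary calcium signals with hardly any spikes behind them. The likely explanation, still unproven, is slow depolarisation combined with locally boosted calcium entry. I could end up prescribing inhibition for cells that are already almost silent.

So I first need spike rate versus current from day-four flies. I will request the following.

1. We record whole-cell from somata in vivo, aiming for ten NaChBac cells and ten from identically induced flies without the channel.
2. We keep cells near −60 mV and give one-second injections from −40 to +100 pA at 10 pA intervals, changing the range if controls fire unreliably.
3. I inspect the traces myself, since somatic spikes are tiny. Only sharp, narrow events enter the count, and plateaus over 100 ms get their own column. I extract the rate curve, maximum rate and input resistance. Similar resistances would argue against leak explaining any lost spikes.
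4. We verify NaChBac with voltage steps from −100 mV to as high as +30 mV. After a 50 ms moving median, I subtract the final 100 ms current and find the inward peak within the opening 100 ms. I run this both including and excluding recordings under 0.8 GΩ, which can mask it.

If nobody can patch, I will ask for odour movies of the cell-body layer and average ΔF/F over all somata, with no cutoff for responders.

I will lower the model threshold only if the cells prove more excitable. If they fire less, I will model lost spiking and tell my colleague that the inhibition question needs a different, equally validated manipulation. Weaker NaChBac expression might excite them, but that is only a modelling prediction and would need the same recordings.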